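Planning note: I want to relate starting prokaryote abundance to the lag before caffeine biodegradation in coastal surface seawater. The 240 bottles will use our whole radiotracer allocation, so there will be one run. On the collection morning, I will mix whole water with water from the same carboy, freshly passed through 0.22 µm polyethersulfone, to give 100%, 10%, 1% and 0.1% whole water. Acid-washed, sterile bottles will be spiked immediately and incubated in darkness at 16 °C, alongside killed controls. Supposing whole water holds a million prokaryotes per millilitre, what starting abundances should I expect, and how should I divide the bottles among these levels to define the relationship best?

On paper we get a million, 100,000, 10,000 and 1,000 cells per millilitre, and 60 bottles per level would cover that range evenly. Those numbers assume that the diluent contributes no cells.

Sterile bottles and immediate spiking limit contamination and growth before the start, darkness removes photolysis, and killed controls cover abiotic losses. Filtration can release some organic matter and lets viruses through, which may affect growth, but neither changes our starting count much. The filtrate also brings the smallest marine prokaryotes, some of which routinely pass a 0.22 µm membrane. Using it fresh prevents regrowth but does not remove them.

If we call the filtrate abundance F and the whole-water fraction f, we start with f times a million, plus (1 − f) times F. Suppose, purely for illustration, that 1% of cells pass. Our levels become a million, 109,000, 19,900 and about 11,000 per millilitre. The bottom two, intended to differ tenfold, now differ less than twofold. Even 0.1% passage doubles the lowest level. The added cells are also a size-selected community that may degrade caffeine differently, so counting them afterwards would correct the abundance axis without restoring a clean dilution series. We could spend half our tracer on two similar abundances and mistake their similar lags for a biological plateau.

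We do not know the passage for this water, but the risk of compressing the low end is too large for a single run. We should prepare the diluent by 0.02 µm filtration, which also removes most viruses, and count it and the mixtures before adding tracer, using a method sensitive to very small cells. With diluent well below 1,000 cells per millilitre, we can expect roughly the nominal abundances and use 60 bottles per level, including killed controls. If a floor remains, we should spread those bottles evenly in log abundance over the range clearly above it.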